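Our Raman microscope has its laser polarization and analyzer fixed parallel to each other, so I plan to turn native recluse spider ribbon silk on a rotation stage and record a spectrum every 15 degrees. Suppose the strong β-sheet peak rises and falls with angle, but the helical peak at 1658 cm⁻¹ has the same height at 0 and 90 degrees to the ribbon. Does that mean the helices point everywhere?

That result cannot establish it. Turning the ribbon makes the same comparison as turning the optics, and this silk can give matching helical amide I heights while other helix-associated bands are polarized. Whether that reflects canceling helix types or overlap with other aligned structures remains open.

Extract heights at 1266 and 1416 cm⁻¹ as well, and calculate P = (I₀ − I₉₀)/(I₀ + I₉₀) on several ribbons. If they remain polarized under different fits of adjacent peaks, leave helix orientation unresolved. If they also come out near zero, report no detectable helix alignment.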